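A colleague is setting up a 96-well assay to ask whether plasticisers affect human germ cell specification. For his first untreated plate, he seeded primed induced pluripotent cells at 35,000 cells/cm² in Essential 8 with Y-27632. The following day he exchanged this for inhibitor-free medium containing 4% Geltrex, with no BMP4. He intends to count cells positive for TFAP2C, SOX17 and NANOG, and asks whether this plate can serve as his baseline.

This plate is unlikely to contain the cells he wants to count. Matrix added a day after seeding produces epiblast-like or amniotic cysts, whereas matrix added at about 2 hours gives germ cell-like cells together with amnion-like cells.

He should start again, applying cold-mixed 4% Geltrex at 2.5 hours, the interval used for this 96-well format. That first overlay must include 10 µM Y-27632, since ROCK inhibition continues until 24 hours after seeding. From then on, he should replace the overlay daily without inhibitor and confirm triple-positive cells on day 3 before testing any chemicals.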